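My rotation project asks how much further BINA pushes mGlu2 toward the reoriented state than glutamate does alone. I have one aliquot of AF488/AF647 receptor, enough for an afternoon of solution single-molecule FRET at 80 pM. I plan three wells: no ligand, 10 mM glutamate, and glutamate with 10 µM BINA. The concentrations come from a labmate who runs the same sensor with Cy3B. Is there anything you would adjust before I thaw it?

Yes, cut the BINA in the third well to 1 µM. Your labmate excites near 532 nm, where 10 µM causes no trouble, but your 488 nm laser brings out fluorescent background from the compound. Dim bursts would vanish, and any extra donor counts would lower the apparent FRET of the rest. Because only one well contains BINA, you could mistake that for a conformational effect. Together with 10 mM glutamate, 1 µM is expected to reorient the receptor fully while letting bursts stand out.

Add it from a tenfold weaker stock, and match the solvent across all three wells. While the aliquot is still frozen, read each mixture without protein at working power. If your search allows 0.16 ms between photons, you need much less than 6 kHz. Later, subtract background rate times burst duration from each channel, using that well's own rates.

The dose has not been established as an optimum, so ask your labmate to confirm on the Cy3B reorientation sensor that 1 µM activates as large a fraction as 10 µM.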